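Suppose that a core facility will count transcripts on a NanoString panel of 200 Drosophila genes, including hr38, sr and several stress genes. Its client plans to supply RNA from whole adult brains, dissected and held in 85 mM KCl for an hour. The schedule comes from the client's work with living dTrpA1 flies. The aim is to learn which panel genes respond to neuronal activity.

**1. What should change before the RNA is submitted?**

The KCl incubation should last 90 minutes. Thermogenetic firing gives a good response within an hour, but an hour of potassium lifts hr38 and sr only around twofold and mainly induces stress genes. By 90 minutes, more genes respond and the changes are bigger. Precise counting cannot recover induction that has yet to happen.

**2. Which samples belong on the cartridge?**

Each replicate needs three pools of 8–10 brains. One is harvested at dissection, one after 90 minutes in normal saline, and one after 90 minutes in KCl. Divide the normalized KCl counts by the incubated saline counts, since the fresh pool alone cannot distinguish stimulation from time in the dish.

**3. Should the counts now match those from living flies?**

No. Expect smaller hr38 and sr responses and a largely different set of induced genes. Treat genes that rise with both stimuli as general activity candidates, and keep those that rise only with KCl as possible stimulus-specific responses.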